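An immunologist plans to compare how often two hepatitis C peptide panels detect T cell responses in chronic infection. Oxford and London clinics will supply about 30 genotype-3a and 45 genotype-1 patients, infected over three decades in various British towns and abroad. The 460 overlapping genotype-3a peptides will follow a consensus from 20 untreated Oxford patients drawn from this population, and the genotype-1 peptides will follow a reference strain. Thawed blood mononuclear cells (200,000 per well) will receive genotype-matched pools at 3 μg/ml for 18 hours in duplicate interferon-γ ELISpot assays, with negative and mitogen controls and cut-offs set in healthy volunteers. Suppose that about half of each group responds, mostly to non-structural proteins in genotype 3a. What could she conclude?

Let's start with where peptide ELISpot works best: viruses such as cytomegalovirus, with fairly stable sequences and plentiful, functional T cells in blood. We rely on the peptides resembling what the patient encountered, and on the cells making interferon-γ overnight.

Hepatitis C varies much more, so we might worry that an Oxford consensus fits only local patients and flatters the 3a panel. That would require a tight local transmission cluster. These infections span three decades and many places, so averaging 20 sequences should remove individual quirks and approximate a general 3a consensus. A single genotype-1 reference strain will probably fit its patients somewhat less well, especially across subtypes 1a and 1b. That could cost some responses, but many epitopes are conserved, and sequence fit is part of the panel performance she wants to measure.

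Next we ask whether the cells will respond. In chronic infection they are often scarce, exhausted or concentrated in the liver, and a good mitogen response won't exclude that. This limits both groups, however, and with half responding we are well clear of the assay's floor.

So she can conclude that each panel detects responses in about half of its matched patients, and that detectable 3a responses mainly target non-structural proteins. That pattern is plausible, since those proteins make up roughly three quarters of the polyprotein. We would put the uncertainty on the difference at roughly 23 percentage points either way, so the rates are broadly similar without being proven equal. These are detection rates for these panels, and a negative patient may still have virus-specific T cells.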